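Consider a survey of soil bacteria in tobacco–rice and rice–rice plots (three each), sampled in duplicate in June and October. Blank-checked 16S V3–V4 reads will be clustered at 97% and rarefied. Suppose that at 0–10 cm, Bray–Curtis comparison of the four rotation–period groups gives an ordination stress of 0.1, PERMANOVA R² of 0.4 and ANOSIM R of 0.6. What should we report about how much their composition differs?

I first separate what the numbers measure. A stress of 0.1 says that the ordination represents the ranked dissimilarities well, and says nothing about effect size. The R² assigns 40% of the Bray–Curtis variation to the groups, while ANOSIM says that between-group distances generally exceed within-group ones.

Could unequal scatter produce this? Drained tobacco soil might be patchier than flooded paddy, and that difference would not cancel. But the design is balanced, which makes PERMANOVA fairly robust, and scatter alone would hardly give both an R² of 0.4 and an R of 0.6 with coincident group centres. I would report dispersion alongside them without expecting it to overturn the result.

Next, the duplicates share a plot, so the 24 samples are not independent. Chance grouping would give an R² of about 3/23, or 0.13, for independent samples, rising to about 3/11, or 0.27, if duplicates were identical. The observed value exceeds both, and the strong rank separation supports it, although 40% is somewhat generous. Permutations should keep duplicates together, comparing periods within plots and rotations between whole plots.

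Finally, the groups differ in season, and probably in standing crop and flooding, as well as rotation history. Those effects could be large, which would matter if I credited the whole 40% to rotation. They are legitimate parts of a comparison among rotation–period groups, however.

I would report that bacterial composition at 0–10 cm shows clear, moderately strong differences among the four groups, with some overlap. Rotation and sampling period together account for about 40% of the variation (unadjusted PERMANOVA R² = 0.4, ANOSIM R = 0.6), with about 60% remaining within groups, and the ordination is a good summary (stress = 0.1). This does not mean that 40% of taxa differ, or that every pair of groups is distinct.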